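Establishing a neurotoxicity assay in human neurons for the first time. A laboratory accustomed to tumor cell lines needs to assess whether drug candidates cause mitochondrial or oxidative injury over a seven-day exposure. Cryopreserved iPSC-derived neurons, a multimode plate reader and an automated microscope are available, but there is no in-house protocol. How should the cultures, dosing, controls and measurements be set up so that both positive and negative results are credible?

I would use imaging of survival and neurites as the core assay, with earlier mitochondrial and oxidative measurements to identify changes that precede death.

1. Plate about 30,000 neurons per well in 96-well plates coated with PEI and laminin, and mature them for two weeks. Fill edge wells with buffer and use gentle half-medium changes, because neurons detach easily.
2. Switch to antioxidant-free supplement at dosing, after confirming that untreated cells tolerate it for seven days.
3. Test eight half-log concentrations in triplicate, reaching about 30 times the expected unbound exposure if soluble. Keep DMSO at 0.1% and refresh every two to three days.
4. Include vehicle, a rotenone series (1 nM to 1 µM), acute FCCP (10 µM), acute menadione (10 to 50 µM) and a negative such as amoxicillin.
5. Read TMRM (20 nM) and CellROX in separate wells at 4 and 24 hours. On day seven, measure TMRM, ATP, live cell counts and neurite length. Check compounds for fluorescence interference.
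6. Repeat across three thaws, setting hit thresholds beforehand from vehicle variability.

A credible positive is concentration dependent and precedes cell loss. A credible negative requires working controls, adequate exposure and ideally a repeat in galactose medium, since glycolysis can conceal respiratory inhibition. Run one plate of controls alone before committing any candidates.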